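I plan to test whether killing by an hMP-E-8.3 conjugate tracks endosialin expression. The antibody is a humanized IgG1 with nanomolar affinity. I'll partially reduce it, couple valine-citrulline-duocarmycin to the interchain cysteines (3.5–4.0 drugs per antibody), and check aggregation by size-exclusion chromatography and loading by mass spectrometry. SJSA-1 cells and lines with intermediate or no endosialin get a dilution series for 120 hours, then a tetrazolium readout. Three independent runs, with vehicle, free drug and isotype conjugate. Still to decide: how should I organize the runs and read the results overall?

Killing reflects both delivery and each line's sensitivity to duocarmycin. The free drug measures that sensitivity, and the isotype conjugate measures untargeted killing, so the planned controls can separate both from targeting.

Test all lines and treatments together in each run, in triplicate, using one conjugate batch and a similarly loaded isotype. Seed so that vehicle wells remain subconfluent at 120 hours, and measure surface endosialin by flow cytometry. Normalize to vehicle, fit IC50s per run, and compare isotype-to-conjugate IC50 ratios alongside free-drug potency.

Killing tracks endosialin if the advantage over isotype is consistently largest in SJSA-1, smaller in intermediate lines and absent in negative lines.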